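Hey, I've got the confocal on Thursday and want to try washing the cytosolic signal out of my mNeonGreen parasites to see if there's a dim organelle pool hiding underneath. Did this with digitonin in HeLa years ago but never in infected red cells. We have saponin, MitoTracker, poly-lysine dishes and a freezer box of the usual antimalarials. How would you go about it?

I'd look in that freezer box for cipargamin (KAE609). Saponin alone opens the red cell and vacuole membranes but leaves the parasite's cytosol inside. Inhibiting PfATP4 makes the parasite plasma membrane saponin-sensitive too, so soluble mNeonGreen can wash out. PA21A050 also works, but chloroquine or artemisinin won't substitute.

Use synchronised trophozoites at about 30 to 34 hours in normal-sodium medium, as the effect needs sodium influx. Give them 1 µM KAE609 for two hours at 37 °C, since lower doses can leave cytosolic signal that hides or mimics a dim pool. Add 20 to 50 nM MitoTracker for the last 30 minutes. Use Red CMXRos or Deep Red to keep the green channel clear. Settle them on poly-lysine in protein-free medium containing drug, take a before image, then add about 0.05% saponin on the stage. Once the green drains, wash gently and image within about 15 minutes, unfixed, at higher sensitivity.

Include DMSO plus saponin, which should stay green, and untagged parasites at identical settings, since food vacuole autofluorescence can mimic a dim pool. Find fields in brightfield to avoid bleaching. Check that mitochondria keep their shape, and remember that a spot beside one could be the apicoplast.

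Try dishes at 0, 100 nM and 1 µM before Thursday to check clearance and tune the saponin. Some saponin lots fail, so if nothing drains, check the stage and try another lot before adding more drug. If you have no PfATP4 inhibitor, free the parasites with saponin and titrate digitonin from about 0.005 to 0.05%, taking the lowest dose that clears the cytosol.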